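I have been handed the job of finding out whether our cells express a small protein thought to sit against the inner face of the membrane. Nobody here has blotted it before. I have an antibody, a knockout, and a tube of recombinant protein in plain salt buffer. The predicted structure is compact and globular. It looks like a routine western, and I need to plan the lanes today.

A band reflects only the protein that survives sample preparation in detectable form, and some membrane-associated proteins lose their signal when boiled in SDS. I would normally worry about that only for multipass proteins, but a compact fold and good solubility do not exempt mine. If I boil everything and see nothing, I will probably blame the antibody or the cells, and a heat-tolerant loading control will not warn me.

So my first gel needs every sample twice. I will sonicate wild type and knockout on ice with protease inhibitors, then add reducing Laemmli buffer. One share of each will sit on the bench for 10–15 minutes, while its partner gets 95 °C for five. Treating the recombinant protein both ways brings me to six lanes, with matched loads in each pair.

I will trust a band only if the knockout lacks it, since unheated protein may run oddly. The precedent for proteins like mine is slim, so these lanes will decide. I will drop boiling if it weakens the specific band and keep it otherwise.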